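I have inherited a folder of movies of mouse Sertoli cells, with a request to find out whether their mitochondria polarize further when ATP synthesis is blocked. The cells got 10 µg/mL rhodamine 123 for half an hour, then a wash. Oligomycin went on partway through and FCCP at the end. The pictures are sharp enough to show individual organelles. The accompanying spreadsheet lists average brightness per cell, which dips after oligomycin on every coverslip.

What would make that dip mean hyperpolarization? At this loading the mitochondrial dye is quenched, and I would have to trust its brightness to stay fixed while the cytosol empties. But oligomycin can dim mitochondria themselves. If they outshine the cytosol tenfold, losing 5% looks like losing half the cytosolic dye. That would repeat on every coverslip, survive normalization, and leave FCCP working. I only know of this in insulinoma cells, so I need to check here.

The nucleus can stand in for cytosol. I'll apply a spatial high-pass filter, take the maximum projection across time, and outline nuclear patches that no mitochondrion ever crosses. Then I'll return to the unfiltered frames, subtract background, and divide each patch by its baseline. FCCP should push it up.

I also want the filtered mitochondrial signal on the same plot. A nuclear drop supports hyperpolarization, though not a millivolt figure. If only the mitochondrial and cell averages drop, I'll report that the dip gives no evidence of increased potential.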